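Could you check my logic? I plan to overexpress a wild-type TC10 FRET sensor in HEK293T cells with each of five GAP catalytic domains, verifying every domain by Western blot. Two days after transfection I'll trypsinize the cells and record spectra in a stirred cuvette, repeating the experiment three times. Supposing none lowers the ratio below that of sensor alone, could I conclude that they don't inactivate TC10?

Most people would ask whether the domains were expressed, but your blots cover that. I'd look instead at the physical upset that the cells undergo moments before the reading. Living material reacts to being handled, and that reaction can erase the activity you came to measure. In isolated chick retina, a cut corner tends to launch a wave of depolarisation, probably through slight injury, that can silence light responses across the piece.

Your equivalent of the cut is the harvest, and it too happens to silence things. Trypsinization alone takes this sensor from almost fully active to baseline. Effective and ineffective GAPs would then look alike, so your five negatives would tell you nothing.

Measure GAPs in cells that stay attached, using coated plates and a bottom-reading instrument. Include active and inactive mutant sensors, and from each YFP/CFP ratio, R, calculate (R − R_inactive)/(R_active − R_inactive). Take a negative seriously only when sensor alone scores near one and p190RhoGAP brings it down. Your cuvette protocol is the one to use for GEFs, where the low baseline leaves room for a rise.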